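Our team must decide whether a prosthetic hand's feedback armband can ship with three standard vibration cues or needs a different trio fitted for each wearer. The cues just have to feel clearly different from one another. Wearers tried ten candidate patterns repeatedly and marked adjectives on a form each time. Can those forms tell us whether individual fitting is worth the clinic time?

Wearers can notice the same contrast while marking different adjectives. Comparing adjectives directly could therefore push you toward needless fitting, and subtracting each adjective's average still leaves the contrast under different words.

For each wearer, compute Euclidean distances between the patterns' adjective proportions, giving 45 unique values. Correlate those values between wearers. If agreement is high, divide each person's distances by their maximum, average across people and choose three widely separated patterns. If it is low although each wearer's distances repeat across halves of their trials, favor fitting. Confirm your trio with an identification test, since checklist distances are indirect evidence.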